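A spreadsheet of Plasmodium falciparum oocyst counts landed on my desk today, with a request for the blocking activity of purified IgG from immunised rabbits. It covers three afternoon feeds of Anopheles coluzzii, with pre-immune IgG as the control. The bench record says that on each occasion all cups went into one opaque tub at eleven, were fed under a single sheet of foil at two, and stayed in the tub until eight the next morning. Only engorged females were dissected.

Could handling have favoured one arm? Darkness around a feed pushes up prevalence and oocyst burden, and matching the hour and the meal does not undo that. I would worry if only some cups had been covered. These all shared the tub and the foil, so lighting cannot explain a gap between them. I will run the ordinary analysis, with binomial prevalence, negative binomial counts, and random effects for feed and cup. Then I will report 100 × (1 − treated/control) alongside the control values, without any lighting adjustment.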